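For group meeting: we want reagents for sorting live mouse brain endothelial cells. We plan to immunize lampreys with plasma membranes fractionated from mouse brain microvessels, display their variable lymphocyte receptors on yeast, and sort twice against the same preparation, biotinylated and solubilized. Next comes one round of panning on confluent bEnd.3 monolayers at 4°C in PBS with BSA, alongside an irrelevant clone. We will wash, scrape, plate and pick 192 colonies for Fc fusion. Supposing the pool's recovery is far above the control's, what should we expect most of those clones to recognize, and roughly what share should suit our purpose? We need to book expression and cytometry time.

What would high recovery tell me? It would show that the displayed receptors bind something in the dish. The irrelevant clone rules out general yeast stickiness. It does not show that the target is on a cell membrane.

Could intracellular targets dominate? Solubilized membranes expose them during sorting, but intact monolayers should remove most such clones. Biotin and streptavidin binders should drop out too. Has bEnd.3 lost some brain markers? Yes, but that mainly narrows the range of hits.

What else do the immunogen and the dish share? Brain microvessels are wrapped in basement membrane. I expect some to follow the plasma membranes through fractionation. Laminin, collagen IV and proteoglycans would then immunize the lampreys. Both sorts use the same material, so they would keep those binders.

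Would panning remove them? It is meant to select surface binders, on the assumption that cell surface is all the yeast can reach. But confluent bEnd.3 cells lay down their own matrix. Cold PBS and washing can make cells retract and expose more. Matrix is abundant and repetitive, which suits multivalent yeast. Scraping then collects it along with the cells. So no step selects against matrix binding, and every step may reward it.

Would those clones sort live cells? Mostly they would not. Enzymatic dissociation strips much of the matrix, and what remains is an unreliable endothelial marker.

I therefore expect most clones to recognize extracellular matrix. I am moderately confident of that, and less sure of the share left over. For booking, I would assume about one in ten binds suspended cells usefully. That is roughly twenty colonies, with fewer unique sequences and fewer still specific for endothelium.

I would first screen the 192 as yeast against decellularized bEnd.3 matrix and sequence the nonbinders. Book Fc expression and cytometry on freshly dissociated brain cells for about twenty clones.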